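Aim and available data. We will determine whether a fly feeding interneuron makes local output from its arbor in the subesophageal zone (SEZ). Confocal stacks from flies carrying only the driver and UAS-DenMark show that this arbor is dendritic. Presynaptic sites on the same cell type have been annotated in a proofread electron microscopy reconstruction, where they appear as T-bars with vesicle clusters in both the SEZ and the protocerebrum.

Planned analysis. Apparent SEZ output calls for a driverless control when it is inferred from the UAS-DenMark, UAS-Syt-eGFP reporter, which may stain that region green regardless of the driver. Our output sites are identified by ultrastructure within a traced cell, so that staining cannot contribute to them.

We will therefore score them as usual. We will assign each T-bar and each incoming synapse to its arbor and tabulate the totals. If the SEZ branches bear both, we will describe them as a dendritic arbor that also makes local output.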